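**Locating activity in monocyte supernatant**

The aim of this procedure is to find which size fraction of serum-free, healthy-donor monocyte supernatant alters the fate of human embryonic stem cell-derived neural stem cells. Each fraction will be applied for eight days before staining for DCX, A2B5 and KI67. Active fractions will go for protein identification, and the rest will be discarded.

1. Assay in KnockOut DMEM/F-12 with 2% B27. In at least one such line, unfractionated supernatant raises DCX and A2B5 there, whereas Neurobasal/B27 leaves both flat. KI67 falls either way, so it cannot validate the fate readout.
2. Thaw cells below passage 10. Passages 20–30 retain the DCX response but lack the A2B5 response, so you could discard glial activity unknowingly.
3. Include 25% whole supernatant and matched cell-free medium, counting total and positive cells. Keep every fraction until whole supernatant raises the markers, then select fractions under those same conditions.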